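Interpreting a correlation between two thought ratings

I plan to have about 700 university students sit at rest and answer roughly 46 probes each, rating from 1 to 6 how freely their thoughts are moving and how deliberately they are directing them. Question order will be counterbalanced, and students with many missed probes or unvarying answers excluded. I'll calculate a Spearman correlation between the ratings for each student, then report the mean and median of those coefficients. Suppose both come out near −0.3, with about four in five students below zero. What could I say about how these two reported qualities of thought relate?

Let's start with what gets compared. Each coefficient compares a student's moments with that same student's other moments, so stable habits, such as always rating high, drop out.

We might worry that 46 answers from one person are not independent. Pooling all 32,000 or so would indeed overstate precision and mix differences between people with changes within them. Here, though, each student contributes one coefficient. Similarity between neighbouring probes makes that coefficient noisier, but does not by itself push it negative. If the coefficients are roughly bell-shaped, a mean of −0.3 with four in five below zero implies a standard deviation of roughly 0.35. Across 700 students, that gives a standard error near 0.013, so our mean is more than twenty standard errors from zero.

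Now we ask which errors would fail to cancel. Counterbalancing handles question order, but students might regard "freely moving" and "deliberately directed" as opposites in either order. That could contribute to the association, and a larger sample would not remove it. It would matter for a claim about underlying mental processes, but our claim concerns reported qualities, and students are clearly not, as a group, just reversing one answer to get the other. Coarse, noisy ratings probably weaken the correlation somewhat, so we also should not treat its modest size as proof of two separate mechanisms.

We can say that, in these students at rest, the two reported qualities have a modest negative relationship within people: when someone reports directing their thoughts more than usual, they tend to report them moving less freely. The matching mean and median, with about 80% of coefficients negative, show that this is widespread. The ratings are far from interchangeable, and the result does not establish causation or show that the remaining fifth truly have the opposite relationship, since individual coefficients are noisy.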